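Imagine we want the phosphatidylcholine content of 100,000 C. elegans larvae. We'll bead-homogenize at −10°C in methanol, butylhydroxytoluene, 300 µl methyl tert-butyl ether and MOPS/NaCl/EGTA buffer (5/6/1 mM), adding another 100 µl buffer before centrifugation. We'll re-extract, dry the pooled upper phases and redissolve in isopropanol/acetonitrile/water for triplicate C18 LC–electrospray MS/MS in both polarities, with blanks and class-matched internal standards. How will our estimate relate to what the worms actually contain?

If I picture this estimate coming out wrong despite clean blanks, tight triplicates and good standard recovery, I first look for something that happens to worm lipid but not to the standard. Release from the animal fits: a dissolved standard is recovered whether or not the cuticle breaks. To read 20% low, though, I would need about a fifth of the phosphatidylcholine to stay trapped through bead beating and two extractions. Larvae are tiny, and methanol and ether penetrate damaged bodies readily, so I expect a much smaller loss. A look at the debris under a microscope would reveal poor disruption.

Next I wonder about nonvolatile buffer suppressing the electrospray. The components total only about 12 mM, and they strongly prefer the aqueous phase. The wet ether will carry a little across, but that should mostly elute near the C18 void, well ahead of phosphatidylcholine. Substantial suppression would also weaken the internal standards, making it both visible and largely corrected. I can dismiss that as a hidden cause.

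That leaves the conversion of peak areas into amounts. A class-matched standard does not coelute with every species, and response varies with chain length, unsaturation and solvent composition. Worms contain many polyunsaturated species, so a saturated standard could give a reproducible bias. Still, the shared choline headgroup dominates ionization. I would roughly expect errors of tens of percent for some individual species, partly averaging out in the sum, rather than a severalfold error in the total.

I therefore expect our estimate to track the worms' true phosphatidylcholine content reasonably well, within roughly 20–30%, and to be comparable to a conventional extraction. I would add the standards before homogenization, quantify each species once in a single polarity within the linear range, and use the other polarity to confirm identities. I see no reason to change the buffer.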